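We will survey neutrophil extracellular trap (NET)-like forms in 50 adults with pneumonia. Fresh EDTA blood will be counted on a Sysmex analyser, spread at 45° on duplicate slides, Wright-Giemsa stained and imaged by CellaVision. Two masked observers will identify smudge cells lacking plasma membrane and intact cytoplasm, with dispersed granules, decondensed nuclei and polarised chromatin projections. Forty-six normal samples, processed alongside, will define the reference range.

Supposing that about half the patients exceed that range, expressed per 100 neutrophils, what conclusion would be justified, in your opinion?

These forms are a subset of smudge cells, and spreading a film can itself rupture leukocytes and drag out their chromatin. For that to explain the result, however, the patients' films would have to be spread systematically more harshly than the normal ones. Here both groups supply fresh EDTA blood, spread at the same angle and processed alongside each other, so ordinary mechanical damage is already built into the reference range. Variation in pressure adds scatter, which duplicate slides reduce, and is very unlikely to push half of one group above the limit. Masking protects against biased reading, while expressing counts per 100 neutrophils accounts for patients simply having more cells to break. If their neutrophils shed chromatin more readily under the same handling, that is a real difference in the cells, and one that a survey of NET-like morphology properly includes.

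The supposed difference is also large. A conventional upper reference limit would be exceeded by roughly 2.5 to 5% of normal people, or about one to three in 50, compared with about 25 here. A limit estimated from 46 samples is somewhat imprecise, but not nearly enough to close that gap.

The justified conclusion is that NET-like forms are more frequent, relative to neutrophil numbers, in blood films from these adults with pneumonia than in normal samples. About half the patients have raised values, with a rough 95% confidence interval of 36 to 64%, taking the cutoff as fixed. This is consistent with increased neutrophil activation and trap formation during the illness, and "NET-like" is the appropriate term for structures identified by their appearance.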